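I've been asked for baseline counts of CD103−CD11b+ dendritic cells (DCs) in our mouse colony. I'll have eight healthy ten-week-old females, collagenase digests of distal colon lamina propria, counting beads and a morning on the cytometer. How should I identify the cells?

Whatever rule I pick will define the count, and I'd be borrowing it from other tissues. A label is only known to be exclusive among the cells someone has examined. In flies, silencing calcium entry genes with a genetic switch meant for the heart also damages wings, probably because the switch acts in their accessory pumps, so the heart gets too much blame for early deaths.

My borrowed rule would be that CD64−CD24+ cells are DCs. But colon has macrophages lacking CD64, F4/80, CD88 and CX3CR1, so my baseline would run high.

About 30% of that conventional gate is CD14+, a mixture of these macrophages and real DCs, so I can't simply dump CD14. I'll exclude Ly6C, CD64 and CD88, gate CD11c+CD24+CD103−CD11b+ cells among live, lineage-negative MHCII+ leukocytes, and plot CD14 against CD26. In each mouse I'll count both CD26+ populations and leave out the CD14+CD26− macrophages.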